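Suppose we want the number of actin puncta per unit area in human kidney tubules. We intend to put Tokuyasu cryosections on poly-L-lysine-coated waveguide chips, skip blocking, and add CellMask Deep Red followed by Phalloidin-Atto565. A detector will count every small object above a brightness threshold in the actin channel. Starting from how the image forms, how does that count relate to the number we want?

A waveguide excites fluorescence most strongly at its surface, so deposits stand out alongside tissue. For separate objects, the count is therefore N = A + S, where A represents actin puncta and S surface spots. CellMask plus phalloidin can make S large, by an unknown mechanism, and Atto647N phalloidin does so too. Bare chip reveals the spots, but excluding them over tissue could also remove part of A. Phalloidin alone does not generate them, leaving N ≈ A. Thus we should count without CellMask, and reserve co-staining, checked against single stains and bare chip, for large structures.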